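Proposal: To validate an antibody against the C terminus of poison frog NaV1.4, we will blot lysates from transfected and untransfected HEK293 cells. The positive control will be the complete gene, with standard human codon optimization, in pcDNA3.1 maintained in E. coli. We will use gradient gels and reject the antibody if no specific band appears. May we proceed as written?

Review: The decision rests on a control that is assumed to emerge from bacteria unchanged. Large inserts sometimes don't, probably because cells that shed troublesome sequence multiply faster, and codons chosen for expression offer no assurance against this. A deletion or frameshift here could remove the epitope, and you would reject a good antibody.

This particular gene can rearrange in pcDNA3.1 with either native or conventionally optimized codons. The remedy, supported so far only in poison frog channels, is to encode the same protein with DNA as different from the original as possible. Specify the most divergent codon for each amino acid, screen out new repeats and promoter-like motifs, and decline the supplier's optimization. Fully sequence the transfected preparation, and since an intact gene may still express weakly, confirm expression independently before rejecting the antibody.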